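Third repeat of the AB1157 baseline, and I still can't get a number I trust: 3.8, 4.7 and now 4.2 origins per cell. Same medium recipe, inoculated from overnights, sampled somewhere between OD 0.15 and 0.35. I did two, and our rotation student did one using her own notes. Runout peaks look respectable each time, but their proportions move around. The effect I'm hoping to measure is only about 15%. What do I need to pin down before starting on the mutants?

Pin down the growth state at sampling first. Cultures started from overnights and harvested anywhere between OD 0.15 and 0.35 may still be recovering or, in rich medium, already slowing. Your standard deviation is about 11% of the mean, too much to see 15% with three repeats.

- Dilute overnights at least 1:10,000 into warm medium, allow about ten doublings, and always sample at OD600 0.15. Fix the flask size, volume, temperature and shaking, and record every doubling time.
- Use one batch of medium and a fresh streak from one frozen stock. In defined medium, check AB1157's threonine, leucine, proline, histidine, arginine and thiamine.
- Compare your notes with the student's and write one protocol. Transfer samples straight into the drugs, typically 150 to 300 µg/mL rifampicin and 10 µg/mL cephalexin, and shake for four hours. Check that neither of you substituted chloramphenicol for rifampicin, since it can let initiation continue longer and inflate the count despite clean peaks. This may not hold everywhere, so if your drugs differed, compare them on a split culture.
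- Reanalyse all three files with the same singlet gating and peak rules, which quickly shows whether analysis contributes.

Then run independent cultures on three days, splitting one between both of you. Disagreement within the split points to handling, while differences between days point to growth. Aim for a coefficient of variation of 5% or less, at which four or five biological replicates per strain should detect 15%. Grow AB1157 alongside every mutant and compare within each day, especially if some drift remains.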